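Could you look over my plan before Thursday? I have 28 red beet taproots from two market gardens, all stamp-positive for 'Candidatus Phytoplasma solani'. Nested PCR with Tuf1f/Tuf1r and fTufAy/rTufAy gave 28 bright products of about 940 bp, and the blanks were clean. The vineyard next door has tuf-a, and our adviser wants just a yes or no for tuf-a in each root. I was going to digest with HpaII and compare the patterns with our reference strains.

You have 28 good products from 28 infected roots, so you can go straight to your digest. Beet extracts can fail with these primers, sometimes in nearly half of a batch, and faint or empty lanes would call for fusAF1/tufBR1 and then fusAF2/tufBR1. Your gel has no such lanes, and another PCR would add no roots to the answer.

Amplify your tuf-a and tuf-b references with the primers you used for the beets. Incubate sample and reference products with HpaII at 37°C, then separate the fragments together on 8% polyacrylamide. Include some uncut product to help you recognise incomplete digestion. Score each root against the tuf-a pattern, and sequence a few products from each garden, along with anything ambiguous, to check your reading.

HpaII is sufficient for the adviser's question. TaiI matters when you have to tell tuf-d from tuf-b, but both count as a no here. Label the results "tuf-a" or "not tuf-a", and state that all 28 roots amplified.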